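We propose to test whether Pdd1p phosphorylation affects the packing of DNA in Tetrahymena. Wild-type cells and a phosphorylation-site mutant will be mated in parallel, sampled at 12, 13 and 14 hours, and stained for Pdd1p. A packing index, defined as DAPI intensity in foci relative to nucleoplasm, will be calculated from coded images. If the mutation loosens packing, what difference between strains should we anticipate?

Review: The index treats fluorescence per unit of material as constant, while the experiment sets out to alter that material's state. Whenever state may influence labelling, a change in signal can reflect a change in amount, in stainability, or in both. Even the direction of the result then becomes uncertain.

Here the difficulty starts with your reference strain. Wild-type bodies are dimmer with DAPI than their surroundings, so normal packing will score below one. If mutant foci become more like ordinary nucleoplasm, their score could rise towards one. You would then report tighter packing for a mutation that loosened it. That outcome is only a possibility, but the present design couldn't recognise it.

The wild-type dimness is probably misleading, since the bodies react intensely with an anti-DNA antibody and accumulate germline-limited DNA by FISH. There is no known explanation or correction factor, and a different dye might behave just as badly.

I recommend basing the index on a sequence-independent antibody to double-stranded DNA, from a different host than anti-Pdd1p. Draw regions from Pdd1p alone in single confocal sections, subtract background from both compartments, and report antibody and DAPI ratios side by side. Wild type should give an antibody ratio above one. Because antibody binding also depends on accessibility, titrate antibody and permeabilization in both strains, and call any difference a change in relative staining. Use FISH for an eliminated repeat to test whether that DNA is more dispersed in the mutant.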